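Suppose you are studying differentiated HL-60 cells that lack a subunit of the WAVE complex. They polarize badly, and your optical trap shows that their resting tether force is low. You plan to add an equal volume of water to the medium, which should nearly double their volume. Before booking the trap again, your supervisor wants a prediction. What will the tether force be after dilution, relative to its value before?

Your starting prediction should be a ratio of about 1.0. We tend to picture a balloon, but these cells are covered in folds, which apparently open at almost constant tension.

Work out the area they need. For a sphere, A/A₀ = (V/V₀)^(2/3), so twice the volume takes about 60% more surface. A neutrophil has roughly 100% to spare. Starting at low tension gives you no reason to expect a larger response, because the folds can still cover the demand.

Now, laboratories disagree here, and small or brief rises remain possible, so test your prediction. Pull tethers from the same cells before and after dilution, measure volume at matching times, and run an isotonic sham. Collect enough pairs that your confidence interval could exclude the smallest rise you care about. At constant bending rigidity, squaring the force ratio gives the apparent tension ratio.

And what if the swollen mutants polarize better? You may credit tension only if you measured a change in it. Swelling also alters curvature, shape and the concentration of everything inside.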